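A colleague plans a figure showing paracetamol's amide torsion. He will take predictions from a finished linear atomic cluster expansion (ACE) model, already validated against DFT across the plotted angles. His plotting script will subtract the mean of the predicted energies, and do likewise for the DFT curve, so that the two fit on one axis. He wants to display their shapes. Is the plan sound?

Yes. Subtracting a mean causes trouble when it is done to ACE training targets, because it changes the fitted model and can yield an unphysical energy drop outside the training range. That is the occasion for fixing one-body terms to isolated-atom energies. Here the subtraction comes after fitting, and the coefficients are untouched. Moving every point by one constant cannot alter the curve's shape, its barrier heights or the forces. He should make the figure as planned and note in the caption that each curve is shown relative to its own mean.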